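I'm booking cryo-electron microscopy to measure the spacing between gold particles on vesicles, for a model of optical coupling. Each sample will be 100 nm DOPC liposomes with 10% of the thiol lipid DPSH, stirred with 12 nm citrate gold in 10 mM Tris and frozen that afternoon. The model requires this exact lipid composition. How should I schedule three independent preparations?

Your timetable assumes that assembly will follow from stirring two charged components together. With few ions around, components of the same sign rarely collide, so a reaction that needs contact barely proceeds. Replication just repeats the failure.

Your vesicles are negative because of DPSH's phosphate, and they will repel citrate gold before Au–S bonds can form. You could spend three sessions measuring distances between particles that merely froze near a membrane.

Thiols alone won't do, so allow an extra day per preparation to make the vesicles temporarily positive, which preserves your composition. On day one, titrate liposomes at 9 mg/mL with 1 M HCl until their zeta potential is positive, possibly near pH 2. Add 100 µL per 220 µL of stirring colloid (about 1 mM gold atoms), in 50 µL portions three minutes apart. Never acidify the gold alone, as it aggregates in minutes. Stir for two hours and dialyse overnight against cold Tris, which the attachment survives. On day two, check the pH and confirm by light scattering that the Z-average has risen with no separate gold peak. Freeze then, and book the microscope once the first batch passes.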